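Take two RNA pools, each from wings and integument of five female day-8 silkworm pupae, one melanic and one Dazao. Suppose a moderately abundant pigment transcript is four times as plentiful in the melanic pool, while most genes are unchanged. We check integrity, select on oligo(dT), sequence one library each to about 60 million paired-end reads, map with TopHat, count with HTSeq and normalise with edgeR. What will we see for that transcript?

I'll begin with how many reads this transcript should get. At about 60 million paired-end reads per library, a moderately abundant message should collect roughly hundreds to thousands of counts or more. Counting noise is then a few percent, which is tiny beside a fourfold difference. Since most genes are unchanged, edgeR's TMM normalisation has a sound basis for scaling the libraries.

Could preparation or processing create or hide a difference that large? Oligo(dT) selection favours 3′ ends when RNA is degraded, but integrity is checked, and an ordinary pigment mRNA should be polyadenylated. Length and GC biases act on the same transcript in both libraries, so they largely cancel. I would expect residual library effects of roughly tens of percent, whereas erasing this difference would take a fourfold bias in one library.

I also wonder about mapping, because the silkworm reference derives from Dazao and TopHat tolerates few mismatches by default. Melanic reads carrying variants could be lost, shrinking the ratio. But even halving it would require losing half of those reads, which is unlikely with ordinary coding variation between domesticated strains. Nothing here suggests a rearranged gene or a near-identical paralogue that would make HTSeq discard reads unequally.

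One library per pool does limit what I can say statistically. edgeR cannot estimate biological dispersion from replicates here, so any P value depends on an assumed or borrowed dispersion. That affects claims about the strains in general, but hardly changes the measured ratio between these two pools.

I expect the transcript to show about four times the normalised count in the melanic library, a log2 fold change near +2 relative to Dazao, standing clear of the bulk of well-expressed genes near zero. That would reflect the real difference between the pools.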